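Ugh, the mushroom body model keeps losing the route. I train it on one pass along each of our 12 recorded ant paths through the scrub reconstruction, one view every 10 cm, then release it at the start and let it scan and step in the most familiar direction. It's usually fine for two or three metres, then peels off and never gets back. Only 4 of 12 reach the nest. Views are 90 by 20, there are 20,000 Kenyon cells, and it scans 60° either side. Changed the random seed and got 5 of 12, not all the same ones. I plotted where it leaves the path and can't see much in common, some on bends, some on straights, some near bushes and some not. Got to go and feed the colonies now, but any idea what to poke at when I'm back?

My best bet is that it has no way to correct sideways drift. Views from a single pass mostly tell it to face parallel to the route, so small errors accumulate until nothing looks familiar. That would explain the scattered, seed-dependent departures.

To check, place it at the training positions, then 10, 20 and 40 cm to either side, and plot the chosen headings and novelty curves. Repeat with plain pixel matching against all stored views.

If both point correctly on the route but never inwards beside it, add training views about 20 cm either side, facing a route point roughly 50 cm ahead. Keep steps to 10 cm or less.

If only the mushroom body gives flat curves or several directions with zero novelty, its memory is saturated or its codes overlap too much. Reset the weights between routes, normalise each image and try about 1% of Kenyon cells active, going sparser if most synapses end up depressed. Sort this out before adding views, and make ties go straight ahead, since argmin picks the first and can swing it 60°.

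If both fail at exact training positions, check that training and test views share their preprocessing and angle conventions.

For any remaining strays, have it step back and scan 360° when novelty jumps. Judge each change over ten seeds, as 4 versus 5 is noise.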